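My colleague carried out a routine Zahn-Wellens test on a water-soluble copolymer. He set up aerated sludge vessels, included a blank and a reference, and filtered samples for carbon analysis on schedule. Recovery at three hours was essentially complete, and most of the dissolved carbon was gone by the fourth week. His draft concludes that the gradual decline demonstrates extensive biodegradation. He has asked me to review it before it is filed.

The bench work is sound, but the conclusion outruns it. A polymer can split slowly into products that adhere to sludge or glassware. This also gives a gradual decline, and a sample taken before those products exist cannot detect it. His draft should report removal only, adding that biodegradation could be much lower because sorption was not excluded.

To support the stronger claim, he should repeat the incubation in replicate sealed respirometers with sodium hydroxide traps, measuring starting and final dissolved carbon in those vessels too. Washed, overnight-aerated sludge belongs at 100–500 mg/L, with 2.5–4 mg solids per mg test carbon. The low end helps keep blanks within 150 mg O₂/L. He needs blanks, reference and toxicity controls, enough headspace oxygen for both sludge and polymer, and 28 dark days at a steady 22–25 °C.

His result is then net oxygen uptake as a percentage of the dose's theoretical demand. Trailing carbon removal by 10–20 points is normal. If it trails much further and misses 60%, he should withdraw the claim and test the suspect monomers separately.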